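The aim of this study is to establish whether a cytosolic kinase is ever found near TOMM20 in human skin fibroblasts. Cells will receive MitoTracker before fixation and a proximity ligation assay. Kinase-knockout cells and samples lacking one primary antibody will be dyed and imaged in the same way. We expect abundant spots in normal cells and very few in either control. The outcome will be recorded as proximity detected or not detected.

Reading spots directly from MitoTracker-loaded cells is the usual approach, and its weakness is a possible undercount, since such samples show fewer spots in bench experience with human cultures. A study of spot abundance would therefore count dye-free whole-cell projections and locate spots on parallel stained coverslips. Our outcome is detection alone, and overlooked spots cannot undo a clear excess over matched controls. We will therefore use one stained set, apply a common threshold chosen from the controls, and record proximity as detected when the expected excess is present.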